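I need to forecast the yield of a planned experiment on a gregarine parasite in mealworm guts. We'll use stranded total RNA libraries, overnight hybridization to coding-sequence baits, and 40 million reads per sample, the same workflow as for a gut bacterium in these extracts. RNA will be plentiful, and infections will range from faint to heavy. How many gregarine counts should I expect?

I'd be borrowing an efficiency from a different sort of target. Such figures travel badly, because the amount of background that escapes a purification can change with what is being purified.

The bacterial figure, about 90% coding, could make me badly overpromise. A nematode captured from total RNA can give only 20-30%, with heavy multimapping rRNA, and does worst when scarce. For gregarines that's just a suspicion, since the cause is unknown and labs disagree. Still, if a quarter of my reads map to the parasite, I should forecast two to three million counts rather than nine.

Capture may not do the work of poly(A) selection for a eukaryote. I'll propose selecting an aliquot first, hoping for about 50% coding, while the bacterium stays on total RNA. Before quoting a firm yield, I'll run the faintest infection both ways and measure coding and rRNA shares against the combined genomes, multimappers included.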